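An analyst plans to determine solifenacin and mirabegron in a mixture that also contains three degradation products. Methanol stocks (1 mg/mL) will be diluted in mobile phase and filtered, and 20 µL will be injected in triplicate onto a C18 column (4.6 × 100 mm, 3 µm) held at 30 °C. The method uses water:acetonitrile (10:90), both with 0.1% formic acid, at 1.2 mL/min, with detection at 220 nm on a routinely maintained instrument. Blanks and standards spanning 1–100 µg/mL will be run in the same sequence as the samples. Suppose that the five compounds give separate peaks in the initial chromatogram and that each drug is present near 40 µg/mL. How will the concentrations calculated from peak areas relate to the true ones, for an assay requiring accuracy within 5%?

Each concentration is obtained by comparing the drug's peak area with those of standards measured under the same conditions. The five peaks are separate, so the degradation products do not add to either drug's area, and 40 µg/mL lies well inside the calibrated range.

Could small drifts in wavelength, flow or pH distort that comparison? Any steady offset affects standards and samples alike and cancels in the calibration, so only a change within the sequence matters. Peak area varies roughly inversely with flow, meaning that a 5% error would require a change of about 0.06 mL/min. A maintained pump typically holds its flow to well under 1%. The detector wavelength normally moves by only a small fraction of a nanometre during a sequence, too little to alter the response appreciably. Both solvents contain 0.1% formic acid, which keeps the acidity steady and the drugs' basic amine groups protonated, and the column is thermostatted. Retention should therefore be stable enough to preserve the separation.

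These variations, together with injection scatter, should produce errors of roughly 1–2%, comfortably inside the permitted limit. Averaging the triplicate injections reduces the random part further.

The calculated concentrations of solifenacin and mirabegron should therefore agree with the true values within the required 5%. A true concentration of 40 µg/mL will typically read about 39–41 µg/mL, against an acceptable range of 38–42 µg/mL.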